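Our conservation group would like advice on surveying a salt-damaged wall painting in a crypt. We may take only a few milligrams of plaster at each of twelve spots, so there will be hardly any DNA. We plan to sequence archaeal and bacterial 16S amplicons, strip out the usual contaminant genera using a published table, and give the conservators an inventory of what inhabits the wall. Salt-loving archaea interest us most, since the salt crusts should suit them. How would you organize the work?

Reserve places in the sequencing run for your own blanks before you remove any plaster. In deep subsurface surveys, where DNA is similarly scarce, archaeal sequences appear in extractions that contained no sample. Your plaster may or may not be seriously affected, but the published table cannot tell you. It leaves every unlisted archaeon in the inventory, whether or not that DNA came from the wall.

1. In the crypt, open and handle a few empty tubes as you would the sample tubes. Keep a rinse of the clean scalpels and some of any water used in sampling. I would try this broad coverage without counting on it to settle every variant.

2. Carry a few blanks through extraction beside the plaster, and set up no-template PCRs. Use exactly the reagent lots used for the samples. Controls from an earlier survey will not serve, as their organisms differ from one project to the next.

3. Amplify all the controls with the same archaea-detecting primers as the plaster. This matters most, because a blank tested only for bacteria says nothing about your archaea. Sequence the controls even when their gel lanes look empty.

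4. Make one table of exact sequence variants, with raw counts for all twelve spots and every control. Examine it before stripping out genera, since removal makes each survivor's percentage larger.

5. Judge each archaeal variant separately. One that recurs in plaster and is absent from both crypt and laboratory controls is probably resident. One with comparable representation in blanks has an unresolved origin, however salt-loving its relatives are. The same holds if the relevant controls are lost or unsuitable.

Give the conservators the probable residents as the inventory, list the unresolved variants separately, and recommend no treatment of the painting on the strength of the latter.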